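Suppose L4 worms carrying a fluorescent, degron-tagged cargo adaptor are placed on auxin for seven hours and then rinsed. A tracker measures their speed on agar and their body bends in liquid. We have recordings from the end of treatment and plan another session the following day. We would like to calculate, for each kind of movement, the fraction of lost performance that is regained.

These recordings arise from a chain of events: auxin removes the adaptor, deliveries dwindle, and movement eventually suffers. Previously delivered cargo might explain the lag, although that explanation is untested.

Let protein become low at time a, and let a behaviour tolerate that shortage for d hours. Its onset under continuous auxin is T = a + d.

Now end exposure at P, and let protein remain insufficient for that behaviour for another R hours, possibly days. Depletion lasts P + R − a. Failure becomes plausible when this exceeds d, which means T < P + R.

Thus, if P < T < P + R, a behaviour can be intact at rinsing and fail later, even while another recovers. A fraction regained would divide by an initial loss near zero.

We must therefore measure each T over roughly 1 to 24 hours, matching ages at testing. Adult values cannot substitute for larval ones. Then we follow adaptor fluorescence and both movements at 0, 24 and 48 hours after rinsing, reporting each trajectory against age-matched controls.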